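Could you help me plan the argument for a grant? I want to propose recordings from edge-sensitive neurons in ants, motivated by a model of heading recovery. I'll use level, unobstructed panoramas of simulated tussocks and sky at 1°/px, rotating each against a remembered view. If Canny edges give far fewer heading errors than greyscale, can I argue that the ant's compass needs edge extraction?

That result wouldn't support the claim. In scenes like yours, raw greyscale is about the poorest encoding, but merely setting the sky to zero brings it level with Canny and past wavelets. The improvement is therefore available without extracting edges.

Zero the sky in both remembered and current panoramas, rerun the same locations at 1°/px, and show raw pixels, adjusted pixels and edges together. Count only an advantage over the better pixel score as evidence for edges. Expect a tie, and design the recordings to distinguish edge coding from simple sky suppression.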